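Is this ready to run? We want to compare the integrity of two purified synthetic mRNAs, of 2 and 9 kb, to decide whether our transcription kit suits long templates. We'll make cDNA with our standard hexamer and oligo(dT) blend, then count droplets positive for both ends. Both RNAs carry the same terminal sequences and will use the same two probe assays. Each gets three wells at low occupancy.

Unequal assay efficiency often spoils such comparisons, but you're using identical assays on both. What does differ is the distance that a preparatory step has to bridge before you measure anything. If that step loses connections more often over longer distances, it creates the very trend you're looking for.

Your blend starts cDNAs at many positions, and even those starting at the tail can stop short. Once the ends lie on separate cDNAs, they are counted as fragments. The 9 kb RNA is likely to suffer more, and can read around 30% intact or less while being mostly whole. You might replace a kit that is doing its job.

I'd switch to one-step RT-ddPCR before starting. Load the RNA itself, so both ends are enclosed together before copying, and use Poisson-corrected linkage to remove chance double positives. For two-region assays on purified synthetic RNA, this can fall only slightly below electrophoresis at both your lengths.

It can still miss regions, though, and not every lab sees the same thing, for reasons that aren't understood. Measure an aliquot of each RNA by electrophoresis, and confirm that the droplet result tracks it at both 2 and 9 kb before you judge the kit.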